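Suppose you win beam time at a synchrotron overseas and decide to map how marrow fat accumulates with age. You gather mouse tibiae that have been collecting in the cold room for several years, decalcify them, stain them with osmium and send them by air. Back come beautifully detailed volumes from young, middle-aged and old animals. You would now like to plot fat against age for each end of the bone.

Most people would threshold everything, which assumes the marrow is still there. But the proximal wall can rupture and spill it, lowering proximal and total fat and distorting your curve while distal staining stays handsome. So, before contouring, inspect blinded cross-sections for split cortex with missing marrow. Compare ruptured and intact bones by region, within age and sex, and build your proximal and total curves from intact bones only. Storage and flight are suspected causes on thin evidence, so judge each bone by its own wall.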